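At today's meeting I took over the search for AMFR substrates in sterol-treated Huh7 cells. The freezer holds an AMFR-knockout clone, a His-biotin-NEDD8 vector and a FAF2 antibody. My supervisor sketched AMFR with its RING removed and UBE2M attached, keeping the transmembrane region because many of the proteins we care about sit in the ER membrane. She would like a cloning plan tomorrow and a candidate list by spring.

I should not stake the project on that sketch. For AMFR, the faithful-looking RING deletion can be expressed while leaving FAF2, and nearly everything else, unlabeled. The pieces I would be tempted to discard are the better prospects. CUE binds ubiquitin and G2BR binds an E2, yet CUE with or without G2BR can direct labeling of FAF2 with no membrane anchor of its own.

Tomorrow I will propose three UBE2M fusions made in parallel: CUE through G2BR, CUE by itself, and her full RING deletion. Should the budget shrink to one, I will keep CUE through G2BR.

For the pilot, I will transfect each into the knockout clone with the NEDD8 vector and include unfused AMFR for reference. The first blot will tell me whether the fusion is made. The second will tell me whether total NEDD8 conjugates increase. The third, on purified tagged material, will tell me whether FAF2 is modified. I will scale up only when the second and third are both positive.

I hope to screen two active fusions in sterol-treated cells, because moving a boundary can alter the number of identifications severalfold, although more hits need not mean cleaner hits. Lysates will pass over nickel and then streptavidin before mass spectrometry. I will run UBE2M alone and a CUE binding mutant too, remembering that CUE might collect other ligases' substrates. AMFR, FAF2 and BAG6 are the names I will look for first.

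Before calling anything a substrate, I want endogenous co-immunoprecipitation with intact AMFR, binding between purified proteins, and a denaturing assay showing that its ubiquitination follows AMFR levels.

I will also tell her what remains uncertain. The preference for short fusions rests on qualitative blots, its mechanism is unsettled, and the false-positive rate is unknown. Proteins recognized within the bilayer could escape us, so absence from our list will not exclude them.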